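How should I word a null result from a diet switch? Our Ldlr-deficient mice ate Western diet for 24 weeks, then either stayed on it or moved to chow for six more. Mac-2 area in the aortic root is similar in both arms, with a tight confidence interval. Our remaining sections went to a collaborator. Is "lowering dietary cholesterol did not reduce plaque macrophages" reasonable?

Your data support only this: "Mac-2-positive area was similar between diets; total macrophage content was not determined."

Mac-2 is galectin-3, and only some plaque macrophages have it. Their proportion declines as disease advances and can recover when cholesterol is withdrawn. Suppose chow removed a third of the macrophages while the positive proportion went from one half to three quarters. You would see the same staining, however tight your interval.

To tell that apart from no effect, ask for three to five sections per mouse back. Stain them for CD68 and galectin-3 with a nuclear dye, and count each lesion in full. Test the diet effect on CD68, the broader marker. Then give the galectin-3-positive fraction (cells with both markers over all cells with CD68) its own panel.

The evidence for this bias comes from small groups, and its size in Ldlr-deficient roots may differ, so don't correct your numbers with a literature value. If your own fractions turn out high and alike on both diets, Mac-2 was a fair proxy.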